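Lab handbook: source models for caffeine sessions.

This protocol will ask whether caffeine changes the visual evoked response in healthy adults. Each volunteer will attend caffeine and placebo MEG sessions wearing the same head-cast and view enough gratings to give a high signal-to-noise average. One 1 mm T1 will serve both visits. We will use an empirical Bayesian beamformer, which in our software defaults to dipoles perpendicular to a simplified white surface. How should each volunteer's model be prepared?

1. Export white and pial surfaces with matching vertex numbers. The existing T1 is adequate, so no extra scan is needed.
2. Cut the pial mesh to around 30,000 vertices by deletion, then apply its retained vertex list and faces to the white mesh. Everything else depends on this step, because independently simplified meshes lose their correspondence.
3. Locate the dipoles on the white mesh, as that placement fits evoked activity best overall.
4. Override the default directions with link vectors. Subtract each white position from its pial counterpart and divide by the distance between them. Under our recording conditions, expect a better fit in nearly every volunteer.
5. Spend no time on full-resolution or patch-averaged normals. Although they look like the natural repair for a simplified mesh, they leave white-surface fit essentially where it was.
6. Regenerate the lead fields for each visit, since stored ones still encode the old directions. Invert both the caffeine and placebo sessions with the same link-vector source model, so that they are compared on equal terms.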